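A light-insensitive control should show how a system behaves when its sensor cannot respond. The C450A mutation is used to make one from the AsLOV2 domain. Yet bacterial transcription factors carrying it shut down under hours of blue light, probably because its pigment can still drive a change of shape.

An inducible mouse gene switch should likewise stay idle until its drug arrives. In Pax8rtTA;TetOCre mice, it acts in the untreated thymus, where permanently altered cells can multiply disastrously if growth restraints are lost. The mechanisms differ, but each nominal zero retains consequential activity.

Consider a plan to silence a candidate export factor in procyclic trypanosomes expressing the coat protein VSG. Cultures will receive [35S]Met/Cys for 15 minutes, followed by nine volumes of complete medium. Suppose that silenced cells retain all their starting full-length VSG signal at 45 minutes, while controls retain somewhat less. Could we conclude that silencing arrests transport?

This reading also rests on an unverified zero. A level that holds steady proves that nothing leaves only if nothing enters. Dilution stands where the mutation and the withheld drug stood, and incorporation is the activity that may survive. In some such RNAi lines it lasts up to 30 minutes, possibly fed by labeled aminoacyl-tRNA. The signal could therefore rise and return to its starting value, disguising ongoing transport as arrest.

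Before drawing that conclusion, immunoprecipitate cells and medium from both cultures at 0, 5, 10, 20 and 30 minutes, with and without cycloheximide. Try 10–100 µg/mL final. Unless the summed signal is steady without drug, put the lowest dose that stops incorporation into the prewarmed chase medium for both cultures. Then chase for four hours and compare half-times from three biological replicates.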